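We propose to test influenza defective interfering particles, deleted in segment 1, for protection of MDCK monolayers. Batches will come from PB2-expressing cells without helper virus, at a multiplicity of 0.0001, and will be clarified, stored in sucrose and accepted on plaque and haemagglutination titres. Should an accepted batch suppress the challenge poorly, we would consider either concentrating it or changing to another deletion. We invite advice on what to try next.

Both fallbacks assume that passing inspection means being fit for use. When an inspection omits something that use demands, faulty material passes, and the later failure gets blamed on the design. Microchannels in a water-softening polymer are a useful reminder: they copy their mould well, but lose much of their depth on soaking and sealing, so early measurements promise too much flow.

Your titres are that early measurement, and they omit the interfering segment. You could discard a good deletion because of a poor batch, while concentration would leave the proportion of useful particles unchanged.

Since your cells furnish PB2, particles can grow and score in both assays without the segment. At 0.0001, titres can be normal although interfering RNA is much reduced and suppression is over tenfold weaker. The probable reason is that particles missing the segment multiply through single infections.

I would first measure deletion-junction RNA relative to segments 5 and 8. Then compare batches made at tenfold steps from 0.1 to 0.0001, treating 0.01 as a starting point only. Select on suppression in non-complementing cells at a challenge multiplicity of 0.01, with RNA and titre as support.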